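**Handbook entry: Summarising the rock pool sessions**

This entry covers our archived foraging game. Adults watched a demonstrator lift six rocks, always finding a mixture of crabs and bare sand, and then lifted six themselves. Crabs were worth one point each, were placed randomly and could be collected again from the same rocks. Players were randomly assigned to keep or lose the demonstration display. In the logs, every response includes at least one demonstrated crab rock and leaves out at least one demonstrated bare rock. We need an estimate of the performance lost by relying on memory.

Use the standard comparison of group means for these files.

1. Consider whether the means could be mixing different strategies. This becomes a problem when losing the display leads some players to repeat the complete demonstration, failures included, so that accurate recall of locations gets counted as forgetting. Every response in this archive drops a bare rock, which means that none is an exact copy. Every response also keeps a crab rock, which rules out total avoidance. There are no such subgroups to separate, so continue with all players.

2. Verify that the two conditions received comparable demonstrations. The number of crabs shown determines how many mistakes of each kind are possible, and an uneven mix could create a difference by itself.

3. On each trial, record M, the demonstrated crab rocks left unlifted, and F, the demonstrated bare rocks lifted again. Keep both columns, because the two mistakes generally have different costs.

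4. Calculate the expected loss as (1−p)M + pF. Take p, the chance of a crab beneath an undemonstrated rock, from the game settings. Trading a certain crab for a guess costs 1−p points, while lifting a rock already shown to be bare gives up a guess worth p. This measure removes the luck in players' guesses.

5. Average the loss within each player and then within each condition. Trials from one person are related, so treating them as independent would exaggerate precision.

6. Subtract the mean loss with the display from the mean loss without it, and give a Welch 95% confidence interval. This allows for the groups having different spreads. Include a plot of the individual values so that readers can see the variation.

7. Report the result as the cost of relying on memory in this game. Avoid specifying whether players forgot positions or what lay beneath them, since that would take separate recall questions.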